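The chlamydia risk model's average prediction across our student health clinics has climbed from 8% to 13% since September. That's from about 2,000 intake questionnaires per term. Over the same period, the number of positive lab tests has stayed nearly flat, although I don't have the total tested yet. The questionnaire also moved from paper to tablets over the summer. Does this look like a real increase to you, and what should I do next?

It looks more like an effect of the tablets than a real increase. Going from 8% to 13% means about 100 extra expected infections per 2,000 students, which should show up in the lab. Get the number tested first, though, because testing would have to fall by nearly 40% for flat positives to hide a rise that large.

The likeliest cause is a change in how answers reach the model. Tablets may force responses to questions that were once left blank and scored as "no", or introduce a default or swapped code. Next is more candid reporting, since people often disclose more on a screen, which raises scores without any change in behaviour. The third possibility is that a different mix of students is attending this term.

To separate these, enter 20 old paper forms on a tablet, including some with blanks, and compare the scores. Any mismatch points to coding, which you can fix before rescoring the term. Then compare each item's answers and missingness with the same term last year. Fewer blanks or more reported partners among otherwise similar students suggests the format, while shifts in age, sex or visit reason suggest a different population. Plot the weekly mean by clinic too. A step at each tablet launch would be persuasive, whereas a continued climb after full rollout needs another explanation.

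Next, link questionnaires to lab results and compare predicted with observed positivity among those tested, before and after the switch. Check that the assay and specimen types stayed the same. If positivity has risen in step with predictions, treat the increase as real and expand testing. If it is flat and the coding is sound, recalibrate on tablet data, starting with the intercept. Should linkage prove difficult, offer testing to every attendee until you have about 500 results, enough to distinguish 8% from 13%.

Meanwhile, keep routine screening going and avoid reporting 13% as prevalence. That figure should come from lab results on students tested regardless of score, since any estimate from the scores alone can mistake a change in reporting for a change in infection.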